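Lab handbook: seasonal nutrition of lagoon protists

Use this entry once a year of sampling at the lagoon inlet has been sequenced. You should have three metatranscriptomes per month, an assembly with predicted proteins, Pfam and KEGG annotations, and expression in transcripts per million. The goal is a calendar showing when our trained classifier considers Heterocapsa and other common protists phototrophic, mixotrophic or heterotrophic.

A calendar made from one reference database may show a false switch or hide a real one, because transcripts that fail to match are scored as unexpressed.

1. Check species coverage in EukProt and PhyloDB, adding missing local taxa. Record shared transcriptomes, since these can produce shared errors.
2. Bin against each database separately with the same settings. This step matters most, because changing depth or cutoffs cannot fill reference gaps. Start with best hits above 90% identity, an unvalidated threshold.
3. Keep the model's Pfams, fill absences with zeros, and apply the training scaler so that inputs match what the model learned. Exclude bins failing its completeness rule, since sparse profiles mislead.
4. Display each database's monthly majority call side by side. Give conflicts and missing data different symbols, because they need different follow-up.
5. Total each bin's expression by KEGG pathway and compare photosynthetic with catabolic activity. Consult known biology too, since matching calls can both be wrong. Phototrophs also run catabolism, so it only hints at feeding.
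6. Enter a predicted shift only when both databases and the pathways support it. Leave the rest unresolved, because neither database is known to be better.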